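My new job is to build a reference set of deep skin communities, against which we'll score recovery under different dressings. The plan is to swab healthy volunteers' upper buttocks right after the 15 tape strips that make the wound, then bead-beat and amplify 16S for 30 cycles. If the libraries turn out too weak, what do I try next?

I'd be sampling what remains after a procedure that takes my target away. If the target is gone, extra amplification only makes the background louder.

Most of these bacteria will leave on the tape, and their DNA can be undetectable by about 15 strips. More cycles might give me handsome libraries of contaminants, against which every dressing would score badly.

So my next move is shallower sampling, at about 10 strips, with 15 kept for wounding. Since other groups get mixed results, I'll verify the depth by qPCR after 0, 5, 10 and 15 strips, picking the deepest that stays clear of air-exposed swabs. Surface and deep references will each get their own patch on the unwounded buttock, and each dressing will get one wound patch per visit, swabbed once.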